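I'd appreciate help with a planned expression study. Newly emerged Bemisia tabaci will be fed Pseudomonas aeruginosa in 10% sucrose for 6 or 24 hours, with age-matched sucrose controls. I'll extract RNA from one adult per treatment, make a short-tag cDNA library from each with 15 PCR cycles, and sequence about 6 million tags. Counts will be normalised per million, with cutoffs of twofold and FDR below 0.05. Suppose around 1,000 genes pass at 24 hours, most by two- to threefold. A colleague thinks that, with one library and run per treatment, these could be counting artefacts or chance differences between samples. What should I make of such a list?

Let's split your colleague's worry into counting and sampling, because they come out differently.

With 6 million tags, a gene at 20 per million gives about 120 counts, with counting noise near 9%. A twofold change is far outside that, and the FDR test screens out most low-count flukes. Sequencing noise alone is therefore unlikely to give us 1,000 genes. There is an earlier sampling step, though. One whitefly yields only tens of nanograms of RNA, roughly, whereas tag protocols usually expect around a microgram. If few molecules survive preparation, PCR copies them into counts that look more precise than they are.

Now we draw what each library represents, which is one insect. Two untreated adults can differ in sex, egg development, recent feeding and symbiont load, and we don't know how much the exposed one drank. To explain the list, such differences need only move about a tenth of perhaps 10,000 measured genes by twofold. That is quite plausible, and a male compared with a female could exceed it. A large pool would average much of this away, but a single adult averages none of it. With no estimate of variation between insects, our test can say only that the two libraries differ, so its 5% FDR does not apply to treatment effects.

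We should read the list as differences between two individuals, with any bacterial response mixed in and inseparable. Your colleague is probably right that chance differences between samples could account for much of it, especially at two- to threefold, and resequencing those libraries would just reproduce them. We should instead use at least three independently fed pools per treatment and time, each with dozens to hundreds of same-sex adults as the RNA input requires, and test treatment against the variation between pools.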